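Does a dose that stops growth suffice for other purposes? In my malaria reading, it needn't. The drug KAE609 lets detergent empty a parasite's cytosol, yet growth-stopping doses leave some cytosolic proteins behind, apparently inside organelles. Nobody knows why proteins differ, but a dose borrowed from one response evidently misses more demanding ones.

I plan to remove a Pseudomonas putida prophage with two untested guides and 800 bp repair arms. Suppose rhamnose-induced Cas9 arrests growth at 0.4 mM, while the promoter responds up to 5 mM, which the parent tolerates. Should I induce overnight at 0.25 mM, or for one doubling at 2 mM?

The lower dose is also borrowed from a growth curve, so anything needing a harder push may score zero. A weak guide, like a slowly escaping protein, would be misclassified, here as inactive.

Those parasites needn't recover, whereas my cells must, so exposure has to be short. Myxococcus survives one generation well above its growth-arresting dose, and weak guides can then yield deletions, probably because Cas9 was limiting. That needs checking in Pseudomonas.

I'll take the second route: grow uninduced, wash, give 2 mM for one doubling, and plate without rhamnose. Small uninduced and 0.25 mM controls, scored for survival and confirmed deletions, should show whether the pulse pays.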